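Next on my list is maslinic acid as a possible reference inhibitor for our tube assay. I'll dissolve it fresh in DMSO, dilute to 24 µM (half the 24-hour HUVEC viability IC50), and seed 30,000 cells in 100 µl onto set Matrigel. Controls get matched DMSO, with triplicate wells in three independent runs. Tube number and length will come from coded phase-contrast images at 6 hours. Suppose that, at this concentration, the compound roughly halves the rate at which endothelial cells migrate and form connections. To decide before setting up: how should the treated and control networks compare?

Let's start with what else maslinic acid could do. As an amphiphilic triterpene, it can injure cells, and dead cells make no tubes. At half the IC50, ordinary dose-response slopes suggest very roughly a 10 to 30% loss of viability signal over 24 hours, some of which may be reduced proliferation. We image at 6 hours, so death should be considerably less and is unlikely to rival a halving of migration. A live/dead stain at imaging would confirm that.

Next we have the materials around it. Matrigel, serum proteins and plastic can take up a hydrophobic compound, and the gel adds diluting volume. These lower exposure, but we are already supposing that this dose halves the rate. DMSO is matched, and a 24 mM stock would put it at a harmless 0.1%. Phase contrast adds no label to interfere.

Could the treated cells catch up? If these are 96-well plates, 30,000 cells is dense seeding, which shortens the distances they must travel. However, treated wells at 6 hours should resemble controls at roughly 3 hours. Erasing the difference would require networks to be finished by then, whereas they are usually still organising.

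We should therefore expect fewer completed tubes and less total tube length with maslinic acid, with more stubs, gaps and unconnected cell clusters beside a well-connected control mesh. The reduction need not be exactly 50%, because network growth is not linear with time. We can set it up as planned.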